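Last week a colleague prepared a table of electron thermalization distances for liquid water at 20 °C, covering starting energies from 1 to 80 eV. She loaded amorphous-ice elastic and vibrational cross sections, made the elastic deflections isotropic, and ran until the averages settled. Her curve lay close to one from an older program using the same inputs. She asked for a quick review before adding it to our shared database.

Review: The table should be rerun. Agreement between two ice-based programs checks the coding but leaves their shared physics untested. Ice elastic values give too little deflection for liquid water, so her distances are probably too long, perhaps severalfold below 20 eV. Uniform rescaling cannot correct the whole curve.

She should keep the vibrational data and make three changes.

1. Derive elastic cross sections from liquid mean free paths through σ_el = 1/(nλ_el), with n = 33.4 nm⁻³.
2. Sample θ from the paired angular data by inverting the cumulative (dσ/dΩ)sin θ, with uniform azimuth. Confirm that σ_el(1 − ⟨cos θ⟩) equals the liquid momentum-transfer cross section.
3. Validate against experiment, using photoinjection below 2.5 eV and the radiolysis root-mean-square separation of about 7–8 nm at 8–14 eV. Any quoted Gaussian spur width needs multiplying by √3 first.

The preference for liquid data rests on one partly tuned simulation framework, and results elsewhere are mixed. She should therefore plot her old and new curves against both benchmarks before depositing either.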